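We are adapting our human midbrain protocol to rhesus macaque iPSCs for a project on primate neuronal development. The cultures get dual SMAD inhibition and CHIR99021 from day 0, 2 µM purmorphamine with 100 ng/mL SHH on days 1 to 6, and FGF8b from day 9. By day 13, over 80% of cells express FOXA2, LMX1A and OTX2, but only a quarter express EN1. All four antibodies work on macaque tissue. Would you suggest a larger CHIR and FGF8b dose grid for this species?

What catches my eye is that your cells spend their last seven days without purmorphamine. In human cultures, stopping that early can produce just your staining pattern. FOXA2, LMX1A and OTX2 appear broadly before the cells are fully patterned, and keeping the agonist present can substantially enlarge the EN1 population with no change in those three counts. Your FOXA2 result therefore does not show that the exposure was long enough, and every well of the proposed grid could share the same limitation.

The human evidence is slim, the mechanism is unknown, and I cannot promise that it carries over to macaque cells. I would find out as follows.

1. Set up paired wells in at least three separate differentiations. End purmorphamine on day 6 in one well, and replenish it at 2 µM at every feed until harvest in its partner.
2. Leave SHH protein, CHIR, FGF8b and plating density as they are. Fix both wells on day 13 so that age cannot explain a difference.
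3. Calculate the percentage of all nuclei that stain for both EN1 and LMX1A. Base the decision on this, because bulk EN1 RNA can climb without more cells becoming positive.
4. Take forward whichever duration is reliably higher, provided FOXA2 and OTX2 hold up.
5. Verify that the EN1-positive cells contain OTX2 and that GBX2 and KROX20 remain low. Otherwise, you could be counting anterior hindbrain.
6. Next, vary the harvest day, and in a separate experiment try a late CHIR boost. Day 16 and 7 µM from day 11 are the human starting points, but macaque timing may differ.
7. Mature the chosen cultures and confirm that TH-positive neurons keep EN1 and FOXA2.

If the paired wells come out alike, move on to your grid, looking first for a CHIR dose that modestly lowers OTX2 transcripts without inducing GBX2.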